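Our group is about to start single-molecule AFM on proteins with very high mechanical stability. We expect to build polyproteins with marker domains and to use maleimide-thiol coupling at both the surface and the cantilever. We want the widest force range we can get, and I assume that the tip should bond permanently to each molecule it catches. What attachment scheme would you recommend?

Choose a strong reversible handle, Fgβ/SdrG, which you can expect to hold beyond 2 nN. A permanent bond sounds stronger, but practical experience with polyproteins on maleimide-thiol anchors is that covalent pickup through SpyTag/SpyCatcher reaches a lower maximum force. That is not a like-for-like comparison, since the polyprotein and tip protein change too, and you should not assume any particular size for the gap.

Tag your polyprotein with Fgβ and couple SdrG to the cantilever. Then run a pilot with your own proteins and surfaces, and set your force range from its single-tether detachments.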